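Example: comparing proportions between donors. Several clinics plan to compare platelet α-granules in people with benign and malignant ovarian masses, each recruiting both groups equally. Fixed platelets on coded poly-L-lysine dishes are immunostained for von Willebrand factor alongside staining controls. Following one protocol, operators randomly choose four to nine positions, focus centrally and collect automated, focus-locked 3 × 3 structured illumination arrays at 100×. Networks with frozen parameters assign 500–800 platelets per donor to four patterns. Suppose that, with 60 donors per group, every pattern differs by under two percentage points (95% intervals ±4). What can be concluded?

The first question is whether enough platelets are sampled to reveal a difference. Four to nine arrays give 36–81 fields, or roughly 6–22 classified platelets per field. For a pattern present in a quarter of platelets, counting 500–800 gives a sampling error just under two percentage points per donor. Intervals of ±4 with 60 donors per group imply a donor standard deviation of roughly 11 points. Even if clustering within fields doubled the counting error, it would be a small part of the total variance, so more imaging would change little.

A second possibility is that the optics blur distinct patterns together. An optical section is roughly 0.3–0.6 µm deep, against a platelet thickness of about 1 µm, or more if rounded, so some granules will be missed. However, a central plane captures the lateral layout well, and focus lock controls drift during each array. Each field is imaged once, limiting cumulative bleaching. Shrinking a true 15-point difference to two would require losing nearly 90% of the discrimination between patterns. Nothing in this controlled staining and imaging suggests a failure that severe, although modest misclassification could attenuate differences slightly.

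Clinics could also differ in handling or focusing. Because each contributes equally to both groups, with coded dishes and frozen classifiers, such offsets should largely cancel. Hiding a substantial effect would require a bias that tracked diagnosis and happened to oppose it.

The supported conclusion is that the four pattern proportions, as measured by this assay, are similar on average in people with benign and malignant ovarian masses. The intervals exclude differences beyond roughly four to six percentage points, depending on the pattern and direction. Smaller shifts remain possible, and the comparison says nothing about healthy donors or other platelet properties. This is an informative negative result, giving no support for using these proportions to distinguish the two groups.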